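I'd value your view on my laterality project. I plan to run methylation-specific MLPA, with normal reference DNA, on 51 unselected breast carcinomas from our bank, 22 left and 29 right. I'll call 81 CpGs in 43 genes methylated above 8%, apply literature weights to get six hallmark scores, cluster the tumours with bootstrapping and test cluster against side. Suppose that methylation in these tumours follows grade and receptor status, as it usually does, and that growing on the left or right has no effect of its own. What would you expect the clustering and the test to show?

Your six scores are weighted sums of the same methylation calls, so I'd expect them to be correlated and to separate tumours largely by how heavily methylated they are. On your assumption, that structure will partly follow receptor status and grade, probably with receptor-positive tumours tending towards the more methylated group.

Could the two sides hold different mixes of those tumours and so produce an apparent side effect? For that to be the expected result, grade or receptor status would have to differ appreciably by side, or the bank would have to collect left and right tumours differently. Left and right breast cancers have very similar profiles, and yours are unselected. With 22 and 29 there will be some chance imbalance, but that is exactly the variation the test allows for. As long as you define the clusters without looking at side, Fisher's exact test will give a false positive no more than about one time in twenty at the usual threshold.

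So I'd expect a few clusters, perhaps two main ones, loosely tracking receptor status and grade, with better bootstrap support for the main split than for finer branches. Each should contain both sides in roughly the overall proportions, 43% left and 57% right, give or take sampling noise. The test of cluster against side will most likely be non-significant.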